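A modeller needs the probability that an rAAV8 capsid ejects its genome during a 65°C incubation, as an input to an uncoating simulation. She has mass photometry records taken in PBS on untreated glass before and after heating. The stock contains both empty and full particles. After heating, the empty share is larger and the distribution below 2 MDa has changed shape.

Equating the increase in empty share with ejection would count vanished full capsids as emptied ones. Start with E empties and F fulls, of which fractions a and b remain measurable. If a fraction p of surviving fulls ejects, the empty share becomes

R = (aE + pbF)/(aE + bF).

Even with p = 0, R rises whenever b is below a. The ratio alone therefore cannot determine p. Use verified empty-free material, or follow each population against spiked pBR322 on APTES-coated glass. Require apparent empties to exceed a full-only control's mean plus three standard deviations.

Low-mass counts cannot fill the gap, since they equal DNA plus fragments plus background. That background accompanies capsid unbinding, so blanks lack it. It also drops when heated capsids stick, so it does not cancel in a before-and-after difference. Retain negative masses, compute U = unbinding/(binding + unbinding) from mirrored capsid windows, and suspect artifact if both low-mass spreads follow U.

Before supplying p, measure with and without nuclease. Digestion identifies free genomes and reveals capsids whose ejected DNA remained tethered.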